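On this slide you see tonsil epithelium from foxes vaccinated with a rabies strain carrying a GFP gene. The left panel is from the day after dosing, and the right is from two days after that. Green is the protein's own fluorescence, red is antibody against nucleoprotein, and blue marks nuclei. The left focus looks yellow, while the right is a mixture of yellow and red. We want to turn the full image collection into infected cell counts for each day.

Those purely red cells in the later panel are what an experienced microscopist would spot. On day 1, the two signals go together, hence the yellow. From day 2, nucleoprotein piles up, and a cell can be packed with it yet show no green. We think the inclusions are simply more durable than soluble GFP.

Now imagine accepting only green or yellow cells. You keep essentially everyone on the left and overlook some on the right. Your scoring rule has just drawn a clearance curve for you.

So switch off the green display. Find the foci in red, set your threshold using unvaccinated tissue and slices without primary antibody, and count nucleated cells with red cytoplasm above it. Look for inclusions so that debris does not fool you. Divide by the whole volume you searched. Now turn green back on and note which cells have it.

How many will lack it? We have only slim, descriptive evidence, so measure that proportion on each day. And remember that a cell containing antigen may have stopped making virus.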